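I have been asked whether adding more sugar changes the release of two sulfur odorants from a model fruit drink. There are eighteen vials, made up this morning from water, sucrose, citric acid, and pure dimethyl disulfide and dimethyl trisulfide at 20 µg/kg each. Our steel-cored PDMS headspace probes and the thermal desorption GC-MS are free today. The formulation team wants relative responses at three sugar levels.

Would the probes mislead me? They could if methanethiol were involved, since steel-cored probes can miss it and may oxidize it into extra polysulfide. Then I would want a thin film with a glass-jacketed stir bar. But these vials were made from known ingredients, and none is a thiol. There is nothing of that kind to lose or convert. I will use the PDMS probes for 120 minutes, which is adequate and often more repeatable. Experience with these samplers varies among labs, so I will check replicate agreement before comparing sugar levels.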